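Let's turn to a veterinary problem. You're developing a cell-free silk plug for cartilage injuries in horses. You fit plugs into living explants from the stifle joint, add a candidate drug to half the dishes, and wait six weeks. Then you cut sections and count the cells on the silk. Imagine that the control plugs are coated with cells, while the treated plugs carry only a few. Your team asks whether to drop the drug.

Before you answer, ask how those cells got out. Chondrocytes are trapped in matrix. During long culture, the articular surface can peel away, and that seems to set them free. Your controls may be winning because they are falling apart.

So code the slides, and take two readings from each section. Count the cells on the silk, and grade the full articular surface. Give zero if it's smooth, one if the thin lamina splendens is gone, two for moderate erosion, and three for complete surface loss. Freshly fixed explants show what your tools damaged. Don't be reassured by strong proteoglycan staining, which can persist while the surface peels.

Now plot one point per explant, and compare the groups overall and at similar grades. If treated explants are smoother, the drug may be protecting them, and it could still be an attractant. If the grades hardly overlap, you can't tell attraction from release.

Remember that causation is unproven, grade matching is unvalidated, and laboratories don't all see this pattern. Check it in tissue from several horses.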